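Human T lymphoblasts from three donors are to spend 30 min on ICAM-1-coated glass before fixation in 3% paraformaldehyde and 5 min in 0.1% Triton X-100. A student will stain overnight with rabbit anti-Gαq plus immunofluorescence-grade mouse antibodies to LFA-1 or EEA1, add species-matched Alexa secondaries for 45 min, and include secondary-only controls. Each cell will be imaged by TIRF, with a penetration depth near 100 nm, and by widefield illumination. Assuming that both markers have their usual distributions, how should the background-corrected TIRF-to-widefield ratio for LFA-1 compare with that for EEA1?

The signal begins with where each protein sits. LFA-1 is spread over the plasma membrane, including the surface pressed against ICAM-1, with some in internal vesicles. EEA1 lies on the cytoplasmic face of early endosomes, mostly hundreds of nanometres or more above the glass.

Fixation holds both in place, and the brief Triton treatment admits antibody. Some protein could be extracted, or could stain poorly, making a marker seem absent from the contact. However, uniform loss lowers the TIRF and widefield signals together and cancels in their ratio, as do differences in antibody affinity. Outright failure would show as widefield staining no brighter than the secondary-only control. With suitable antibodies and this routine preparation, that is unlikely.

Selective loss would matter more, for example if antibody could not reach LFA-1 beneath the cell or recognised ligand-bound integrin poorly. Reversing the comparison would require most contact-surface LFA-1 to go unlabelled, which is improbable after permeabilisation and overnight incubation.

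At imaging, the evanescent field falls to about 37% at 100 nm, 5% at 300 nm and below 1% at 500 nm. Basal LFA-1 is strongly excited, while most endosomes are left dark. Widefield illumination excites both pools.

The TIRF-to-widefield ratio should therefore be clearly higher for LFA-1 than for EEA1 in all three donors, plausibly severalfold as a rough estimate, given the same channel and settings. EEA1 should give a low but nonzero ratio, because a few endosomes approach the basal membrane.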